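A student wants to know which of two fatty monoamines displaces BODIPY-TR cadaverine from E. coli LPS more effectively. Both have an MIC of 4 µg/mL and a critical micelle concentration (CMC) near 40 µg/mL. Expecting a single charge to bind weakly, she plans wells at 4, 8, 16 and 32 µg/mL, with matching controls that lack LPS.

She should use 0.5, 1, 2 and 4 µg/mL instead.

**Why go so low?** Considerable displacement can occur at one quarter of the MIC. From roughly double the MIC, the signal may drop and reverse her ranking.

**Do the CMC and controls protect her?** They do not. Mixed amine–LPS micelles, the suspected cause of renewed quenching, can form below the CMC and require LPS.

**How can she confirm the range?** Since evidence for it is limited, she should titrate to 16 µg/mL with LPS, then compare only rising portions at matched molarity.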